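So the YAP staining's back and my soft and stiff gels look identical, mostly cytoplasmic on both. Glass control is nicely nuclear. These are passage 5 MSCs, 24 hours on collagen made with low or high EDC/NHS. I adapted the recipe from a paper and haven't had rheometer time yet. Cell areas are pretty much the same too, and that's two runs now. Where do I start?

Start by measuring the gels, because both are probably soft. Your glass control suggests the cells and stain work.

1. Crosslinking may have failed. Use new EDC, dissolved just before use in 50 mM MES at pH 5.5, without Tris or glycine. Try 50 mM with 25 mM NHS for two hours.
2. The range may be too low. Crosslinked collagen often stays below the roughly 5 to 10 kPa that favours nuclear YAP. Collagen-coated polyacrylamide at 1 and 30 kPa is your fallback.
3. Crowding can mask stiffness. If cells touch, seed around 2,000 per cm².

While awaiting the rheometer, put untreated, low and high EDC gels in collagenase. Similar dissolution times point to failed chemistry, while a resistant high EDC gel points towards the range.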